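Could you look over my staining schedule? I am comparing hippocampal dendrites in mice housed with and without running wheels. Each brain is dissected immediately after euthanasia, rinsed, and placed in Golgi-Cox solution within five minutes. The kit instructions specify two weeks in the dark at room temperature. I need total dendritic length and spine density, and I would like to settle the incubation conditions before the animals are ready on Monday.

Room-temperature impregnation is the usual approach, and its weakness appears with brain that was frozen unfixed. Once thawed, that tissue rapidly digests itself, so it is better stained in ice water for about 30 days. Your brains go straight from the animal into the solution without being frozen, so follow the kit's schedule. Cold has no established benefit for fresh tissue, and it could leave unfilled the distal branches you need for total length. Process both groups together, and check spines and dendritic tips in a spare section before tracing.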